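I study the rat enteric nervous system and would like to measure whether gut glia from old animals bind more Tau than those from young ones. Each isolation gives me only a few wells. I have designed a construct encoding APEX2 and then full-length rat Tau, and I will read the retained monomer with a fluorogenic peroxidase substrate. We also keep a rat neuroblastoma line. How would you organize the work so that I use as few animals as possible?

Order a second construct now, with APEX2 after Tau, and treat it as your default. Your current design puts a bulky enzyme on the N-terminus, which can leave Tau unable to bind cells although its heparin-binding repeats are unchanged. The enzyme seems to shield a membrane-binding region there. Both age groups could then read at background and appear identical. Support for this is limited, and Tau's N-terminal region differs among species, so check it with your rat protein.

1. Purify both fusions and unfused APEX2, and measure the activity per mole of each.
2. Give your neuroblastoma line equal molar doses, such as 50, 100, 200, and 400 nM, in serum-free medium for 30 minutes at 4 °C.
3. Wash cold, divide each reading by that preparation's specific activity, and subtract the unfused APEX2 value.
4. Select the fusion with dose-dependent net binding. Should both fail, try untagged Tau by immunoblot.

Only then isolate glia, and include the unfused enzyme control for both ages.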